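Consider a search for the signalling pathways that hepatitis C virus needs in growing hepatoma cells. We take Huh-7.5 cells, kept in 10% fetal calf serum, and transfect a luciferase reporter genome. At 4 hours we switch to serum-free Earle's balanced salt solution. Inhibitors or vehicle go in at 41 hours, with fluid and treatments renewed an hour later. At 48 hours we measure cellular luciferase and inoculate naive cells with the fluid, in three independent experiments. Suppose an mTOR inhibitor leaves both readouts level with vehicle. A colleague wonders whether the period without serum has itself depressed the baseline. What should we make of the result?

My first thought is that serum withdrawal alone would lower mTOR signalling, but Huh-7.5 cells in complete basal medium would probably retain enough for an inhibitor to act on. Earle's solution, though, is just salts and glucose. It has no amino acids, which mTORC1 needs for recruitment to the lysosome and activation. That activity falls within about an hour of their removal, and these cells have gone 37 hours without them before the drug arrives.

Could autophagy recycle enough amino acids to restore it? I would expect some rebound, but far short of the activity in growing cells. Growth will have stalled, translation will be depressed, and some cells may be dying. The vehicle wells are thus already largely mTORC1-inhibited, and normalising to them hides any loss of virus that this caused.

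I would treat the flat result as uninformative about whether the virus needs mTOR in growing cells. The colleague is right to suspect the baseline, but the missing amino acids are the larger cause. I would repeat in complete DMEM with serum, or with only brief serum withdrawal, confirming that phospho-S6K is strong with vehicle and lost with inhibitor, and comparing absolute luciferase and infectivity between media.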